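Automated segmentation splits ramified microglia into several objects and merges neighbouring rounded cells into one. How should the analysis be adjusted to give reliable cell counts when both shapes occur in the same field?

Count nuclei rather than cell outlines. Nuclei look similar in both shapes, whereas tuning a whole-cell mask to fix splitting usually worsens merging.

1. Stain with Hoechst or DAPI at about 1 µg/mL at the endpoint. For long live recordings, use a far-red nuclear dye checked for toxicity, since repeated UV exposure damages cells.
2. Subtract background, smooth lightly and threshold the nuclei. Separate touching ones with a distance-based watershed, starting with a minimum seed spacing of about one nuclear radius.
3. Exclude debris by size and dead cells with a viability dye. Keep the size filter generous, because rounded microglia can have small, bright nuclei.
4. If you need outlines, grow them from the nuclei into an Iba1 or membrane signal, for example with Propagation in CellProfiler. This gives one object per nucleus and prevents stray processes being counted.
5. Compare with manual counts in about ten fields spanning your conditions, aiming for agreement within 5 to 10%, then lock the settings. Score splits and merges separately, because they can cancel in the total.

If you only have phase images, detect cell bodies after removing thin processes with a morphological opening, or fine-tune Cellpose on corrected images containing both shapes. Where even nuclei overlap, plate more sparsely next time.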